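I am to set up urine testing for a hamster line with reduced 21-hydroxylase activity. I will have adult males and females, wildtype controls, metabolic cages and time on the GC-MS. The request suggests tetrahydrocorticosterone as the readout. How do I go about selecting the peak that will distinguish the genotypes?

I can't measure a fall from an invisible baseline. In a mouse model of this deficiency, even wildtype males can lack detectable tetrahydrocorticosterone, whereas a tetrahydroprogesterone carrying three more hydroxyls increases in male and female mutants. For hamsters, that is only a risk and a lead.

I'll look for that compound first, alongside conventional progesterone and glucocorticoid metabolites. I'll scan urine from three or four animals of each genotype and sex, comparing 24-hour output within sex. Tetrahydrocorticosterone stays only where controls show it. If a conventional marker with an authentic standard performs equally well, I'll take it. Otherwise I'll validate the best mutant-enriched peak in fresh animals.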